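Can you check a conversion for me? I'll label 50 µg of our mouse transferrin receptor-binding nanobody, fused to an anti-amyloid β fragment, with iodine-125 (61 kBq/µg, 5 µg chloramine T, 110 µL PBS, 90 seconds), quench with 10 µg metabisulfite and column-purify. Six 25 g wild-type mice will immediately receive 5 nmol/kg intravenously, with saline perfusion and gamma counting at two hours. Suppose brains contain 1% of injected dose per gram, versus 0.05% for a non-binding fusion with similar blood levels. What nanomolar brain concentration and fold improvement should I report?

Your protein's harshest moment is its 90 seconds in roughly 0.2 mM chloramine T, when oxidation or iodination could damage the receptor-binding site. That is a mild exposure, though, followed by excess metabisulfite, purification and immediate injection. Assuming roughly 40 kDa, only about one molecule in thirty carries iodine-125. More decisively, an inactivated tracer would behave like your control, whereas yours accumulates twenty times more at similar blood levels.

Over the next two hours, the fusion binds endothelial receptors and is carried across. Some will still be inside vessel walls when you perfuse. That belongs in a whole-brain figure, although you would need capillary depletion to quote a specifically parenchymal one.

Each mouse receives 5 nmol/kg × 0.025 kg, or 125 pmol. One percent per gram is 1.25 pmol/g, and 0.05% is 0.0625 pmol/g. Taking brain density as 1 g/mL, report about 1.25 nM versus 0.063 nM, a 20-fold improvement, described as total concentration in perfused brain at two hours, estimated from radioactivity.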